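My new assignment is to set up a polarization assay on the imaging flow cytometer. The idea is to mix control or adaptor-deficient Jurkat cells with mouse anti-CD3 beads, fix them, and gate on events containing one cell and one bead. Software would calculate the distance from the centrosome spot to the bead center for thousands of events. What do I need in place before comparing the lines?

My gate would accept a cell with a bead inside it as readily as one with a bead attached. Jurkat cells can engulf anti-CD3 beads whichever instrument I use, and both arrangements can produce short distances. Collecting thousands of events won't resolve that.

To justify the cytometer, I'd have to show that uptake is rare and similar in the two lines. I'd stain with fluorescent anti-mouse IgG after fixing and before adding detergent, so that enclosed beads stay dark while free beads confirm the labeling. Deep wrapping is hard to judge from a single projection, so I'd also need an actin stain and confocal stacks of 50–100 contacts per line, sorted into external, wrapped and enclosed. Only then could I gate on external beads and report the losses.

Efficient Jurkat uptake rests on a passing observation, but I have no grounds for treating it as occasional. I'll therefore start on the confocal with a flat anti-CD3 surface, scoring at least 70 unselected cells per line for a centrosome centered at the glass.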